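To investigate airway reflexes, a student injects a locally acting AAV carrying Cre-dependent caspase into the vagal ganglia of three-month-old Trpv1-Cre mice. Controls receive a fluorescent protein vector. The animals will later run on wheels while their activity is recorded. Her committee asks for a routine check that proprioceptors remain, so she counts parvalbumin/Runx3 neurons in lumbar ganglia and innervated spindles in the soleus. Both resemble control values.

**1. When would these two measurements be insufficient in a Trpv1-Cre mouse?**

They fall short when the Cre-dependent killing gene is inherited. It is then available in the embryo, when some proprioceptors destined for back muscles express Trpv1. Losing those cells barely alters lumbar totals and leaves the soleus untouched, so thoracic ganglia, back muscle and median motor column inputs must also be inspected.

**2. Could that happen in her animals?**

No. The caspase construct arrived at three months, and Cre made before birth is long gone by then. Only infected cells currently producing Cre can activate it. She also delivered it to the vagal ganglia, whereas the cell bodies of back proprioceptors lie in dorsal root ganglia.

**3. How should she finish the control?**

She should keep her ordinary comparison, plotting neurons per ganglion and absolute spindle numbers for each mouse and giving the group differences with confidence intervals. After confirming that Trpv1 neurons were depleted at the injection site, she can report no evidence of proprioceptor damage and start wheel testing.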